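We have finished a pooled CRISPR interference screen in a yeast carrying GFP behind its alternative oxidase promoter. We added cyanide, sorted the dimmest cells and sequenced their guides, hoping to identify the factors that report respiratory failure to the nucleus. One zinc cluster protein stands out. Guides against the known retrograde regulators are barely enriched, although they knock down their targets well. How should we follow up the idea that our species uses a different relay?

Your screen ranks genes needed to respond to cyanide, which may differ from those needed to respond to respiratory failure. If cyanide also activates the promoter another way, cells missing the true relay stay bright and escape your gate. This kind of masking occurs in *Candida albicans*, though it needs testing in your species.

Make individual knockdowns of the hit and the retrograde regulators. In a medium requiring respiration, follow their fluorescence over time with cyanide, antimycin A and myxothiazol, adding rotenone if your yeast has Complex I. Using linear fluorescence, divide each knockdown's increase over its untreated sample by the corresponding increase in nontargeting controls. A retrograde knockdown that loses most of its response to the selective inhibitors is implicated despite its poor rank.

Then add cyanide to a Complex IV deletion, if viable, and compare with that strain untreated. Further brightening means cyanide acts beyond its known target.

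If your hit matters only for cyanide, delete it and retest the retrograde regulators in that background. Then repeat the sort with an inhibitor whose effect disappears on target deletion.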